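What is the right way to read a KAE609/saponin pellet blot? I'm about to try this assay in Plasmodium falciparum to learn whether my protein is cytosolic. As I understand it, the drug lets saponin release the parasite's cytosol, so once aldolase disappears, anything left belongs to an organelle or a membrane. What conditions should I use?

You need aldolase to disappear, but that isn't enough. It can vanish at 100 nM KAE609, a dose at which at least one cytosolic enzyme is still partly in the pellet. At 1 µM that enzyme is fully released and organellar signals persist. Run 0, 100 nM and 1 µM, and let the last decide.

For each dose, treat 1 × 10^7 cells infected with synchronized trophozoites (about 30–34 h) for 2 h in normal-sodium medium. Follow with 0.05% saponin, from a lot shown to release aldolase in a drug-dependent way, and two PBS washes. Probe for your protein, aldolase and EXP2, which should stay put. Persistent aldolase calls for checking stage and saponin before using more drug. Also dilute the untreated pellet, and improve aldolase detection if it fades before your protein does.

If your protein survives 1 µM with aldolase gone, test the possible organellar or membrane pool by imaging. If it clears, describe its behavior as cytosolic, whatever the 100 nM lane shows.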